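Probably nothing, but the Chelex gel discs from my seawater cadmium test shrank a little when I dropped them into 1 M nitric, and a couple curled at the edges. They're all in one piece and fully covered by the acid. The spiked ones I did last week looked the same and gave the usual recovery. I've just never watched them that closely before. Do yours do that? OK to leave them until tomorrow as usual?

Yes, that's normal, and they're fine to leave until tomorrow. Chelex contracts when acid converts it to the hydrogen form, so a little shrinking and curling is expected. It doesn't hinder cadmium elution, as last week's spiked discs showed.

Keep the tubes capped at room temperature with the discs submerged. Tomorrow, mix each one before taking your aliquot, avoid drawing up any resin beads, and use your usual gel volume and elution factor in the calculation.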